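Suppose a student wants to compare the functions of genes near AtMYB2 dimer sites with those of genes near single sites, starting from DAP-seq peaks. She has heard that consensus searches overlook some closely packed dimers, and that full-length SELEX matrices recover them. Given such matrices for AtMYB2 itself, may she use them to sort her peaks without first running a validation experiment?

She may, because the approach is established for this protein in vitro. In its outward-facing dimers with 0–1 bp gaps, one half-site favors bases unlike the monomer's. These sites occur in roughly a tenth of top peaks, and consensus counting would put their genes in the wrong group. She should scan with the matrices, starting at p = 0.00001, and use shuffled peaks as background. Consensus pairs remain suitable for the everted sites at 7–10 bp. A different MYB would call for checking, but here she should pool both kinds of dimer call and proceed to the gene comparison.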